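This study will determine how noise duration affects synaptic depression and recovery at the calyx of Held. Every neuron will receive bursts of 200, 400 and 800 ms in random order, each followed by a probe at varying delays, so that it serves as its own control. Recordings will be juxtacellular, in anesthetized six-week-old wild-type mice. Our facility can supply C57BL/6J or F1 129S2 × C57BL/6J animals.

We will use C57BL/6J mice with confirmed hearing. Hybrid cells fire spontaneously about twice as fast and show too little depression for recovery fits, even when each is its own control.

Cells will be classified by their firing in silence as below or above 20 Hz, because a grand average would dilute the stronger depression of quiet cells. Strength will be the EPSP's maximum rate of rise relative to its pre-sound baseline. We will compare end-of-burst strength and single-exponential recovery across durations within each class, treating the quiet class as primary.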